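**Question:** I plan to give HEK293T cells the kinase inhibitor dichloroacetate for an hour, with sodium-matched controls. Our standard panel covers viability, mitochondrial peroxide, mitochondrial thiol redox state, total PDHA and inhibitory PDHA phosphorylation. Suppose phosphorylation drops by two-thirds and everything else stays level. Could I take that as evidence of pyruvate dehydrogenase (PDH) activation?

**Best answer:** People often query the salt load from dichloroacetate, but your matched controls deal with it.

The more interesting issue is that you are reading output from the position of one switch. That exaggerates output if the treatment also disables a later step. Peroxide can do this to PDH, reversibly oxidising three cysteines in the DLAT subunit so that activity declines along with phosphorylation. Labs disagree about how widely this holds, so it needs checking when a treatment raises oxidants.

That override depends on an oxidative change, and in your supposed result both peroxide and thiol redox state are steady in the compartment where PDH sits. With no added oxidation, phosphorylation keeps its ordinary meaning.

So yes, use the usual interpretation. Report phosphorylated over total PDHA across independent cultures, and describe the decrease as evidence of PDH activation through kinase inhibition.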